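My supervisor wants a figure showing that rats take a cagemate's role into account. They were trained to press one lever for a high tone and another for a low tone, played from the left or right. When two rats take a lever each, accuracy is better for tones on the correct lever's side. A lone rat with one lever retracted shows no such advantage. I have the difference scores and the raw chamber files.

Could the lone rats simply be pressing at every tone? Their training always demanded a press. With balanced trials, that habit yields 50% from either speaker, so the advantage vanishes by arithmetic. I will count each rat's presses on go and no-go trials separately. If it nearly always presses on both, my control says nothing. Then I must teach it to sit out the other tone for a reward, verify that it does, and rerun the conditions. The advantage might return without any cagemate. Published results conflict, so I will check that directly.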